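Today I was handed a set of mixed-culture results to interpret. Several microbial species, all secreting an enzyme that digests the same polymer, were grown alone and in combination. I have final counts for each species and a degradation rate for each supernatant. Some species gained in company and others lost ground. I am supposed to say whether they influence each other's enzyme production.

My instinct is to multiply output per cell by the new counts, but if activity flattens with density, that would manufacture interactions, even for species that merely declined. I need each species' own curve, measured alone across the relevant densities with substrate and harvest time unchanged. I'll compare proportionality with un/(K + n), where n is density, u the plateau and K the half-saturation density. Provided supernatant rates add, I'll total the curves at the mixed-culture counts and judge the observations against that. I'll also keep the straight monoculture sum, which may predict just as well.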